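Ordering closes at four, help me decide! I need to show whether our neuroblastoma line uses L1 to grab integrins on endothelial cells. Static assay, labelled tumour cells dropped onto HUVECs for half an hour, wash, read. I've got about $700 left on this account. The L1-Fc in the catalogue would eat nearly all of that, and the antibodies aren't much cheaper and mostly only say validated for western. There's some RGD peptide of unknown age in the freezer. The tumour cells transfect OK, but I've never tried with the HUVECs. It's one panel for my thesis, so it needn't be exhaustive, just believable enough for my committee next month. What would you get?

I'd buy two independent predesigned siRNAs against L1CAM and a non-targeting control, then fresh RGD and its RGE control peptide with what's left. Small sizes should fit your budget, but check prices and delivery dates. Knockdown shows that the tumour cells' own L1 matters, which L1-Fc wouldn't. L1 also binds itself, so L1-Fc on the HUVECs might tether your tumour cells and hide any blocking.

1. Transfect the tumour cells at 10 to 25 nM and assay at 72 hours. Confirm knockdown with a borrowed antibody, or add qPCR primers to today's order.

2. Pretreat the HUVECs with peptide for 20 minutes. The likely partner is αvβ3, so choose an αv-selective cyclic RGD and start at 1 to 10 µM. Check the monolayer, since RGD can lift it and mimic inhibition. Keep the freezer stock for a pilot.

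3. Run control and knockdown cells with each peptide, in quadruplicate on three days, normalising to fluorescence before washing. If both siRNAs reduce adhesion, and RGD inhibits controls but adds little after knockdown, that supports a shared pathway.

If money runs short, prioritise the siRNAs. If knockdown is poor, try borrowing a known blocking antibody, such as LM609 for αvβ3, to secure the integrin half. Skip the western-only antibodies for blocking. Describe the result as L1-dependent, RGD-sensitive adhesion, since the peptide can reach integrins on both cell types.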